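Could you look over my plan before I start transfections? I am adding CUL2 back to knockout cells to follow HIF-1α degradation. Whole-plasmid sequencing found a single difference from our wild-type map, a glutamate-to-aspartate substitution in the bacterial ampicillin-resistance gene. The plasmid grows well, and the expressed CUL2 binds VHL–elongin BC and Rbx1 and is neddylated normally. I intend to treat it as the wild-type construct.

Go ahead and treat it as wild type. Normal assembly blots can mislead when a substitution lies in the cullin itself, because even a conservative one may weaken substrate binding by the adaptor. That would warrant a recruitment pulldown and a depletion test in cells carrying the variant. Your substitution is in the bacterial selection marker, so the CUL2 protein is unchanged and neither extra test is needed. Transfect the construct alongside empty vector, aim for roughly endogenous CUL2 levels, and compare HIF-1α with parental cells under normal oxygen.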